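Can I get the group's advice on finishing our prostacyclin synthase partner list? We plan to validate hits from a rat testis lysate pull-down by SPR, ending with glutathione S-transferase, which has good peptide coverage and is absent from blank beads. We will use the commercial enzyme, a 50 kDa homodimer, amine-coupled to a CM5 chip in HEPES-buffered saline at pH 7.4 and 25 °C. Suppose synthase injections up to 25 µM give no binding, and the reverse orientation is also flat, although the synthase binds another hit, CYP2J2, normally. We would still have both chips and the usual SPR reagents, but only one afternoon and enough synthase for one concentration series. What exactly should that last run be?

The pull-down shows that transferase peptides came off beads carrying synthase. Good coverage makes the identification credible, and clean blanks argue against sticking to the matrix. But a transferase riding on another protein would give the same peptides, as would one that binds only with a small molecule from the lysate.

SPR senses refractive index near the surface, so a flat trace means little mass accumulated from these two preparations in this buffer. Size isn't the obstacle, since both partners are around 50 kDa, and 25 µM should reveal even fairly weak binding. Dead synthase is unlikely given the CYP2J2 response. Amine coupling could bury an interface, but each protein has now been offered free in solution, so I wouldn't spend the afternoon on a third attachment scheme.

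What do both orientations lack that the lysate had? A bridging protein or a testis isoform could be missing, but I have no good way to choose and test either today. They may also lack free transferase subunits. The purified enzyme was offered as a dimer both times, whereas lysate could hold some monomer, which would yield identical peptides. If the synthase binds a face buried between subunits, swapping orientations would never uncover it.

That is only a possibility, and these facts can't establish it, but the existing chip can test it. A dimer tethered through one subunit should shed the other in brief acid, and the flow will carry it away before it can pair again.

I would pulse the transferase chip with 10 mM glycine for 30 to 60 seconds, stepping from pH 3 toward pH 2, and check that the immobilized signal settles near half its starting value. Then restore running buffer and inject synthase at 0.1, 0.3, 1, 5 and 25 µM in one cycle, subtracting an identically pulsed reference. I am fairly confident this is the best last run, though binding is not assured. Report a saturable response as binding to acid-dissociated transferase, since it would not show that the subunit is natively folded.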